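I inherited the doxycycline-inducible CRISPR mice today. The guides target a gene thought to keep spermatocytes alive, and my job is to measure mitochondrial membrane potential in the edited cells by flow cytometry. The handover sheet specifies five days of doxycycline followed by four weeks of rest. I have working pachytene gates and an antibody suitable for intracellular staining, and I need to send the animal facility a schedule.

What will be left in my gate after four weeks? I assume the rest is meant to dilute the protein, but turnover alone could clear it in days. If edited spermatocytes die and their precursors stall, I will be measuring the mitochondria of cells that kept a working allele. Using Cas9 instead of Cre does nothing to prevent that.

I'll therefore request pilot animals for days 0, 2, 4, 6 and 8 after dosing ends, alongside doxycycline-treated controls. Percentages could hide a shrinking population, so I need counting beads and consistent dissociation to estimate pachytene cells per testis. I'll section the other testis as a check, since dying cells may break during preparation.

A fixed aliquot will give me the protein-negative fraction. Multiplying that by the count gives my usable yield. I'll run the mitochondrial assay at the first point where negative cells predominate and numbers are still close to normal, confirming depletion in each animal.

I don't know this system's speed. If numbers stay level while staining keeps fading, I'll sample later too.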